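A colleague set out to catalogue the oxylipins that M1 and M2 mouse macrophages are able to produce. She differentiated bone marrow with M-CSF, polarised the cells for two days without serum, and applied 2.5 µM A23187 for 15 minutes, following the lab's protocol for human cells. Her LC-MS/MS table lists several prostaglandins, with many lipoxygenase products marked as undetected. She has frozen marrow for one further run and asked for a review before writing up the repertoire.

The table may understate what these cells can make. Ionophore's effectiveness in human macrophages does not reliably carry over to polarised mouse marrow cultures, so a missing peak could simply reflect a weak trigger.

She should spend the remaining marrow on stimulation with sterile-filtered Staphylococcus aureus-conditioned medium, which tends to raise COX and 5-, 12- and 15-LOX products much further. In six-well plates, she should replace the medium with 1.5 mL PBS containing 1 mM calcium chloride and incubate with 1% v/v conditioned medium for 3 hours at 37 °C. Each phenotype needs a vehicle well with 1% uninoculated broth. She should collect supernatants into 3 mL ice-cold methanol containing deuterated standards, hold them at −20 °C for more than 2 hours, centrifuge, acidify and extract on C18.

Support for this choice is limited, and laboratories disagree. Before calling any product absent, she should confirm that protein-normalised amounts rise over vehicle for each class, inspect a cell-free stimulus blank, and check viability. Poor induction or cell loss calls for titrating dose and duration.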